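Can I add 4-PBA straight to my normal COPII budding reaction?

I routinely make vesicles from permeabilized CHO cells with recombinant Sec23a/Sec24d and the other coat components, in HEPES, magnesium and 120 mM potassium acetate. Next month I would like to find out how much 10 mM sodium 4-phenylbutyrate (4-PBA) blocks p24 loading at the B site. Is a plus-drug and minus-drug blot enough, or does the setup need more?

Change the buffer to chloride first. In human Sec24a crystals grown in 500 mM acetate, acetate is bound to the arginines that recognize both p24-type signals and 4-PBA. You would have twelve times as much acetate as drug. It may be too weak a ligand to matter at that level, and the crystal evidence does not cover Sec24d, but competition could reduce loading and make the drug look less effective.

Here is the setup:

1. Permeabilize and do the first wash in your existing buffer.
2. Do the final wash and budding in 110 mM KCl, 20 mM HEPES pH 7.2 and 2 mM MgCl2.
3. Put your coat stocks in 500 mM NaCl.
4. Run 10 mM sodium 4-PBA against 10 mM NaCl, with no-coat controls.
5. Normalize p24 to syntaxin 5, which Sec24d packages without using the B site. Expect roughly a twofold drop with drug.

These conditions work, but they have not been run head to head with acetate, so I cannot promise a larger effect. Don't assume glutamate would do instead, since it is another carboxylate.

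If you have a reason to need acetate, split three membrane batches between your buffer and a matched chloride version. In each buffer, run drug, NaCl and no-coat reactions, and normalize as above. Then decide as follows:

- If acetate lowers baseline packaging or inhibition, use chloride. That result would not prove B-site competition, because a general anion effect could also produce it.
- If baselines match and inhibition is clear and similar, keep acetate for this assay.
- If neither buffer shows inhibition, troubleshoot the assay.

Otherwise, keep your acetate buffer for routine vesicle preps and make up the KCl buffer for next month.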